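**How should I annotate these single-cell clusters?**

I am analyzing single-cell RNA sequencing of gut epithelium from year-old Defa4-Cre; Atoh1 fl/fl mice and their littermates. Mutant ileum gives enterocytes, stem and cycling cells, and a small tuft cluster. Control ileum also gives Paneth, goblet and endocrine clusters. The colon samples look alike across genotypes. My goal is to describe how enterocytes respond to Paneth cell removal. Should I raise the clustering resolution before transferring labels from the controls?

**Best answer:** Reclustering and transferring labels is the normal move, but it assumes that the unassigned cell types are in your sample. Yours probably are not. As this cross ages, its defect can spread from Paneth cells to other Atoh1-dependent small intestinal lineages, leaving the colon intact.

First, inspect unintegrated counts for Lyz1, Muc2, Chga and Dclk1 in each mouse and region. Then stain sections for the corresponding proteins and count positive cells per crypt-villus unit against littermates, because dissociation distorts proportions. Mutant colon is your positive control for everything except lysozyme. The tuft cluster offers no reassurance, as ileal tuft cells can form without Atoh1.

If histology confirms the gaps, change your claim. These enterocytes are responding to combined loss of Paneth, goblet and enteroendocrine cells, and no computational adjustment will isolate the Paneth contribution. For that, sequence mice aged 6–10 weeks after validating their lineages, and corroborate with an independent ablation model.

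Support for this progression is slim and comes from a TNF-overexpressing background, so let your own sections settle its extent.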